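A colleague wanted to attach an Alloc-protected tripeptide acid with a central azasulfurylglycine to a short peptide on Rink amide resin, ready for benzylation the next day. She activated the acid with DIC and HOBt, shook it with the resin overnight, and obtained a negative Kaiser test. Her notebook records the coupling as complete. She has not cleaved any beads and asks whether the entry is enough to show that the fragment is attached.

A negative Kaiser test arises whenever the amine is consumed, whatever acylates it. When the sulfonyl-bound hydrazide nitrogen carries hydrogen, the activated fragment can break apart and deliver only its N-terminal residue. Most of her chains could therefore lack two residues. The evidence comes from one peptide family, so she should cleave a sample for LC-MS. The deletion product retains Alloc and is lighter than the target by 94 Da plus the mass of the fragment's C-terminal residue.

If it dominates, she should restart on fresh peptide resin, protecting that nitrogen before activation. Treat the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane for 1 hour at 0 °C, then 18 hours at room temperature. Purify it, and free the acid with 1:1 TFA/dichloromethane for 1.5 hours. Couple with acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours, then cap with acetic anhydride. Two 30-minute treatments with 20% piperidine in DMF expose the nitrogen for benzylation while leaving Alloc in place.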